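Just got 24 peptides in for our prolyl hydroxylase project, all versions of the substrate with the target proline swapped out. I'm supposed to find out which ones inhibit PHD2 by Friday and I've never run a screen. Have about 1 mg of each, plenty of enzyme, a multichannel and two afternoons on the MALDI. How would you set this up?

I'd screen all 24 at 100 µM on the first afternoon, following substrate hydroxylation (+16 Da), and run dose-response curves on the second.

First check for mass overlaps, including sodium adducts. Swapping proline for leucine, isoleucine or hydroxyproline also adds 16 Da, so those need a different-length substrate.

1. Make 10 mM DMSO stocks (about 45 µL per milligram for a 19-mer).
2. Prepare 20 µL reactions containing 0.5 µM PHD2, 10 µM substrate, 100 µM 2-oxoglutarate, 20 µM Fe(II) and 1 mM ascorbate in 50 mM Tris, pH 7.5. Make iron and ascorbate fresh.
3. Run a quick time course at room temperature to find 20 to 30% conversion.
4. Mix analogues with substrate and 2-oxoglutarate in duplicate, start with enzyme, and quench with an equal volume of 1% TFA.
5. Include DMSO, 1 mM N-oxalylglycine and no-enzyme controls, the last because methionine oxidation mimics product.
6. Dilute tenfold into CHCA matrix, spot, and calculate product/(product + substrate).

Alongside, preincubate a few analogues and a DMSO control with enzyme for ten minutes. This catches slow binders, but could mask inhibition if a substrate mimic primes the enzyme into a more active state. PHD2 may not do this, so preincubating is fine if inhibition is equal or stronger.

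Retest anything inhibiting over 50% at eight threefold dilutions from 300 µM, with matched DMSO. If nothing hits, try 500 µM, since proline replacements often bind weakly. If excess analogue suppresses the substrate signal, use LC-MS.

Look for enzyme-dependent mass shifts in the analogues too, as some may be substrates.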